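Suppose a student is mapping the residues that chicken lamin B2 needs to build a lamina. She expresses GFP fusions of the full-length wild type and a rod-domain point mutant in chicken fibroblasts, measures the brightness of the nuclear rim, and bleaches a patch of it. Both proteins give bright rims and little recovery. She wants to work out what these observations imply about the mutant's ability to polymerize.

Start with a simplified model. Let p be the fraction of lamin held at the rim by polymerization. Of the remainder, let a be the fraction held there by its farnesyl membrane anchor throughout the recording. The retained fraction is R = p + (1 − p)a.

Rim brightness rises with R. The mobile fraction, measured as (plateau − postbleach)/(prebleach − postbleach), falls with R. Both therefore report the same underlying quantity, and their agreement is not independent confirmation.

If a mutation changes p by Δp, then ΔR = (1 − a)Δp. As a approaches one, even a large assembly defect becomes invisible. Setting a to zero restores ΔR = Δp.

This dictates the experiment. Build wild type and mutant both with intact CaaX and with its cysteine changed to serine, blocking farnesylation. Because changing a also changes wild-type retention, compare within each background, matching cell line, expression and compartment. A difference confined to the unanchored pair suggests masking.

The model omits import and endogenous lamins, and experimental support comes from one fly mutant. The four constructs test whether it holds in chicken.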